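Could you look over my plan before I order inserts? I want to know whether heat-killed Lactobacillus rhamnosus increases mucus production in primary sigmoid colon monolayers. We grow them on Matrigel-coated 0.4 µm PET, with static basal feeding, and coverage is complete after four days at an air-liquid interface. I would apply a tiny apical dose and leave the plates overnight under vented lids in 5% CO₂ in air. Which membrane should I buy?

Buy the same one. That support becomes unreliable when the apical gas space is made anaerobic, especially with live bacteria, and then I would recommend 8 µm PET with a dried, anchored collagen film under the Matrigel. Your vented plates keep the surface in air, where standard inserts work well.

Set up treated and vehicle wells from each donor, matching the dose volume and keeping basal growth factors constant. The next morning, confirm coverage, add 1 µm beads, and compare mucus height between groups at both the center and the edge.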